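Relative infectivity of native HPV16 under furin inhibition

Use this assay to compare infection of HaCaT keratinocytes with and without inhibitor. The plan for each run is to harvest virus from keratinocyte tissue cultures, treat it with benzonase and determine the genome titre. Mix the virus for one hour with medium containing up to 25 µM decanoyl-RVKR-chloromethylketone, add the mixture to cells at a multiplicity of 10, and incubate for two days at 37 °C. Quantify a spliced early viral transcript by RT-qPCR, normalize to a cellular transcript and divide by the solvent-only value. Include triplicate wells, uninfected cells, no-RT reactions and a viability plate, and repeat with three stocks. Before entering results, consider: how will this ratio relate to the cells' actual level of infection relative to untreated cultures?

The signal begins with viral genomes in the tissue harvest, which also contains free viral DNA and spliced viral RNA. Carried-over RNA could create an inhibitor-resistant floor, but benzonase digests both exposed DNA and RNA. Any surviving RNA would have to persist through two days of culture in amounts rivalling new transcription, which is unlikely. Some protected genomes will be in noninfectious particles, but both arms receive the same stock, so that fraction cancels.

After addition to cells, particles can remain in the medium, stick to the surface, be degraded in endosomes or deliver their genomes to the nucleus. The inhibitor might conceivably promote abnormal uptake, producing signal without ordinary infection. Uptake alone would not suffice, however, because the DNA must reach the nucleus and be transcribed, and its RNA must be spliced. Such a route would need to approach the efficiency of normal entry to distort the ratio. Little free DNA remains, and micromolar amounts of this peptide have no evident means of acting as an efficient transfection reagent. Stranded genomes are left out of a splice-specific measurement, as they should be.

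At the final step, the drug could alter transcript output per genome or the cellular reference. Furin inhibition has no obvious direct effect on either, and substantial toxicity would appear in the viability plate or reference Ct values. A multiplicity of ten genomes per cell is also unlikely to saturate the readout, since only a small fraction of particles establish infection.

The ratio should therefore track the actual level of infection relative to solvent-treated cells, measured as successful genome delivery and early expression. A value near 1 means infection was essentially unchanged, while 0.2 means roughly one fifth as much infection.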